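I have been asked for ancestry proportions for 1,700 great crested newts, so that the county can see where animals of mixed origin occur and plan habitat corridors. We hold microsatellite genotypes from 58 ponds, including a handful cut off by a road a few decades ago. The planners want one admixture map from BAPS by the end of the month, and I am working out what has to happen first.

The map depends on the source clusters, and a missed roadside population would have its ancestry credited to others. A modest maximum K can cause that repeatedly, because it also makes the search start coarsely.

Before estimating admixture, I will cluster whole ponds and note the best log marginal likelihood. Clustering individual newts, with unchanged data and model, must do at least as well. I will increase the maximum, into the hundreds if necessary, until it does and gains cease, also starting from the pond partition if supported. Only the best-scoring partition goes forward.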